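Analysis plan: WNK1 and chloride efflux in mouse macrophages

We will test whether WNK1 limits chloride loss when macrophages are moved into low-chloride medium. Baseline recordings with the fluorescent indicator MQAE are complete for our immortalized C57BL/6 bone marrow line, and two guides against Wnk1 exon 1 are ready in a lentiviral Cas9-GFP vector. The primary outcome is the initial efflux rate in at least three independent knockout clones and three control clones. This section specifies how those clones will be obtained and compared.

We will make the knockouts in an NLRP3-deficient immortalized line and repeat the baseline recordings there. Efflux measurements do not require the inflammasome, and our wild-type line would probably return only unedited and heterozygous clones. Without WNK1, greater chloride and potassium loss promotes NLRP3 activation, which is thought to kill nulls during expansion.

After transduction and GFP sorting, we will genotype 36 single-cell clones, expecting roughly one in five to be null. The chance of at least one null among n clones is 1 − (1 − p)^n, where p is the null frequency. Because that expectation rests on limited evidence, we will revise p after the first screen.

Clones will qualify by both sequencing and immunoblot. Heterozygotes will be excluded because they retain WNK1 function. Efflux rates will be averaged within each clone and compared with those of control clones from the same NLRP3-deficient parent, with LDH release monitored to detect lysis.

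Any follow-up requiring intact NLRP3 will use Cre-mediated deletion in floxed Wnk1 macrophages, assayed promptly without cloning.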